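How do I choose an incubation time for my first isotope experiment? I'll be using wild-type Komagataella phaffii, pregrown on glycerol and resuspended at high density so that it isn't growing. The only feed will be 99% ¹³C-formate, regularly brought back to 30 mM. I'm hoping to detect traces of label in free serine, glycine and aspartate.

Best answer: You're measuring something that is removed as well as produced, so it can crest and recede while you wait. Blood markers of heart damage do this in dosed mice. They can be back to normal before the animals look ill, probably because release subsides and clearance is fast.

For you, assimilation is the input and amino acid turnover the removal. Cells living on formate probably starve and refill those pools from unlabelled biomass, so waiting for a bigger signal could leave you reporting no assimilation.

Aim for about 24 hours, while formate is still being used. The exact peak isn't known, but all three of your targets lose label by 72 hours, even with refeeding. Check residual formate every 5 to 12 hours, and harvest early if consumption slows abruptly.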